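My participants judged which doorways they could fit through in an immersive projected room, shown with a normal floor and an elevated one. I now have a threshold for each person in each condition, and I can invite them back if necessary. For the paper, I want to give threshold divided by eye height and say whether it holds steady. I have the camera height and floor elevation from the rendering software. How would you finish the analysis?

Invite them back to measure experienced eye height. Perceived eye level can stray from the vanishing point and rise with the floor, so your software's values could make good scaling look poor.

Under identical viewing conditions, average six to ten settings of a line to apparent eye level per person and scene, alternating top and bottom starts. On a vertical screen, multiply the line's height above that scene's doorway base by simulated doorway distance over screen distance. Divide each threshold by the result.

Subjective scaling remains unproven, so report this ratio and the geometric one, with confidence intervals for their within-person changes.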